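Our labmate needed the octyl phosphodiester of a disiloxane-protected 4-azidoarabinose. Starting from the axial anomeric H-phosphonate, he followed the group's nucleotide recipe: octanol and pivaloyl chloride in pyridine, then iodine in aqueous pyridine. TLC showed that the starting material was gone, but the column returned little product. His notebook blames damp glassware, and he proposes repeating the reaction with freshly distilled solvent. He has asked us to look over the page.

Drier pyridine is unlikely to help, because pyridine itself is the main suspect. Once activated, the phosphorus group on this sugar is easily displaced, and the solvent is a nucleophile in enormous excess. The resulting N-glycosyl pyridinium salt can be a major by-product.

He should repeat the reaction in 2,6-lutidine, whose methyl groups obstruct attack at carbon. Displacement could occur during either stage, so the oxidant must also be free of pyridine.

For each 0.1 mmol of dried salt, he needs 1–2.4 mL of dry lutidine, 4–5 equivalents of octanol and 4.5 equivalents of pivaloyl chloride, added dropwise. Coupling takes around 22 hours at room temperature. He should track it by ³¹P NMR and stop at completion, since waiting longer opens the disiloxane. Oxidation takes one hour at 0 °C with 1.5 equivalents of iodine in 50:1 lutidine/water, followed by a buffered thiosulfate quench.

A yield around 40% would be normal. How much the solvent change gains has not been quantified, so he should weigh the purified diester and confirm its signal near −2 ppm in CDCl₃.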